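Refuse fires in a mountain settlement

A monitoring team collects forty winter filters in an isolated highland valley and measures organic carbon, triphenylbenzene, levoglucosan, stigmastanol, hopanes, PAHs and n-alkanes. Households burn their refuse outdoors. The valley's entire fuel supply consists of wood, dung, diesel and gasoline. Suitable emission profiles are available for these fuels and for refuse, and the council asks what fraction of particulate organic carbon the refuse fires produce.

Where natural gas or LPG is burned, leaving it out of a chemical mass balance can push its PAHs onto refuse, inflating that estimate even with triphenylbenzene fitted. This valley burns neither fuel, so the ordinary source list is appropriate.

Express each marker as the sum of source carbon multiplied by that source's marker-to-carbon ratio. Solve by uncertainty-weighted least squares for refuse, biomass and vehicles, checking residuals and collinearity as usual. Divide refuse carbon by measured organic carbon and report that fraction with its uncertainty.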